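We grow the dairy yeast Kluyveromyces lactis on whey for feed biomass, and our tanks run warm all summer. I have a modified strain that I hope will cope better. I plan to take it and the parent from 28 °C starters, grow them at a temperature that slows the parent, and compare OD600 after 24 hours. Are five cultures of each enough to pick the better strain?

A one-day comparison is customary, but a heat benefit may take a couple of days to appear, and extra replicates won't reveal it sooner. Start your five cultures per strain from separate colonies and keep them at the warm temperature for roughly seven passages. Read each every 24 hours, then dilute it into fresh medium to OD600 0.1, carrying over 0.1 × new volume / reading. Compare the strains only when their daily densities have levelled out. This timing rests on limited S. cerevisiae evidence, so continue longer if yours keep changing.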